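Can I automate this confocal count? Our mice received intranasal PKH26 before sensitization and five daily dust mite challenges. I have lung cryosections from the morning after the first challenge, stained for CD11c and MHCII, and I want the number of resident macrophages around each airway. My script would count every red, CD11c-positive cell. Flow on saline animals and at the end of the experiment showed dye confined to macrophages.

Your script could also count dendritic cells. They express both markers and can acquire PKH26 temporarily during challenges, even when saline and terminal samples look clean.

Stain spare sections for CD64 and MerTK, or CD68, and classify cells with the red channel hidden. Compare three or four labeled, challenged mice with labeled saline controls, setting thresholds on challenged lung without dye. Include your current time point and ideally one around the last challenge, since the timing of uptake is poorly established.

Report red counts and red cells divided by total cells for dendritic cells and each macrophage compartment. Parallel flow can confirm identities and cover monocytes, eosinophils and neutrophils, but their negativity does not clear dendritic cells.

Keep sections with red interstitial macrophages. Intranasal dye can label cells classified that way, so measure their starting fraction in early tissue, using Siglec-F to distinguish alveolar cells.

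If dendritic cells exceed control levels, recount with stricter exclusion and see whether the airway pattern survives. Color alone cannot establish residency.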